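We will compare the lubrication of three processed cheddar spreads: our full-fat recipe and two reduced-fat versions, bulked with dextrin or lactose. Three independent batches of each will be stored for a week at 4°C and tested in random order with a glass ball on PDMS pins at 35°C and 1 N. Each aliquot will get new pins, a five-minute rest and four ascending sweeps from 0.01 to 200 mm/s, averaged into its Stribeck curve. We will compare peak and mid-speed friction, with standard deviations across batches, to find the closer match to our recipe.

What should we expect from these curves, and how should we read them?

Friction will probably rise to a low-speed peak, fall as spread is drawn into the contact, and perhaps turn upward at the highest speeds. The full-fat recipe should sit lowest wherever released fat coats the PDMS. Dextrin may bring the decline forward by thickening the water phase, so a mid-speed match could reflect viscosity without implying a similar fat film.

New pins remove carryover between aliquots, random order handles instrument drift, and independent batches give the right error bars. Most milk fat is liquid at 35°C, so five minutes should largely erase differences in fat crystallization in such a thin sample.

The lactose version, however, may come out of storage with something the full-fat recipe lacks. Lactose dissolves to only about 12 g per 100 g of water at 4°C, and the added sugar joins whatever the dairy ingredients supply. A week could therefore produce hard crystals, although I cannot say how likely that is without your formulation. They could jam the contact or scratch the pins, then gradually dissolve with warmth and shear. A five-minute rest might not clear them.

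Even without crystals, does each sweep meet the same material as the one before? All three spreads are emulsions, and each pass squeezes and shears the same aliquot. With the fat largely molten, droplets could merge and leave a film on the PDMS, lowering friction on later passes. The recipes differ in fat content and thickening, so they need not break down equally, and your full-fat reference could change as much as any. Averaging could then shrink or distort the gaps between them, while batch standard deviations stayed small. The size of that effect has to be measured.

Run the tests as planned, but build each Stribeck curve from the first sweeps of fresh aliquots, which are closest to the intact product. Choose the closer match from their peak and mid-speed friction, relative to batch scatter. Plot sweeps two to four separately, reading a falling peak as possible breakdown under shear. Also check a smear of the stored lactose batches between crossed polarizers for crystals.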